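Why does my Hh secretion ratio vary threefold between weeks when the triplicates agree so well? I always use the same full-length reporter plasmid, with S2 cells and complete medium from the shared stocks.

My best bet is the state of the shared cells. Triplicates share one culture and usually one transfection mix, so they miss weekly differences in density, passage and expression. Keep your own flask, split it on a fixed schedule, and seed from mid-log growth.

Next comes the medium, because release of lipidated Hh depends on serum lipoproteins. Serum may also supply too little cholesterol, which Hh needs for self-cleavage and S2 cells can't make. Reserve one serum lot, and try 1× cell culture cholesterol concentrate from transfection onwards. Also fix DNA amounts and collection times, since overexpression can saturate processing and release. A ratio that tracks lysate signal points that way.

To separate these, test two cultures in two medium batches with one transfection mix, including HhN. If only full-length shifts with medium, suspect serum, and blot lysates to see whether added cholesterol improves cleavage. If variation persists, thaw fresh cells, and express results relative to a control on every plate.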